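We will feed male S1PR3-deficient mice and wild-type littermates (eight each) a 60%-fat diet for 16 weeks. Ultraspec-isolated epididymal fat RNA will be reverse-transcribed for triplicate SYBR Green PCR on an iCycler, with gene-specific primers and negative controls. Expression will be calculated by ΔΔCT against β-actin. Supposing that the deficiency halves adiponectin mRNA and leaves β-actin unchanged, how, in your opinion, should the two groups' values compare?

The deficient mice should show adiponectin expression of about 0.5 relative to wild types set at 1. With equal cDNA input, adiponectin should cross threshold roughly one cycle later while β-actin stays put, giving a ΔΔCT near +1.

The calculation assumes doubling at every cycle, so it is reasonable to ask whether unequal primer efficiencies could compound into a large error. However, each primer pair is used in both genotypes, and the effect accumulated over their shared cycles cancels. Only the roughly one-cycle difference between groups remains. If adiponectin amplified 1.9-fold per cycle, a true halving would produce a shift of 1.08 cycles and read as 0.47. Even at 1.8-fold, it would read as about 0.44. Because β-actin is unchanged, its efficiency contributes almost nothing when inputs are similar.

Those errors are smaller than the usual variation between mice and alter neither the direction nor the approximate size of the effect. The design should report a roughly twofold reduction in the deficient group.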